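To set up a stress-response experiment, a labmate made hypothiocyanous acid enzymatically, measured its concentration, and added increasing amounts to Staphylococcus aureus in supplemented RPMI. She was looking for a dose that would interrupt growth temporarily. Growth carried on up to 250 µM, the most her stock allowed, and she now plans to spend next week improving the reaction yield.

She should try LB first. Rich broth sounds likelier to quench the oxidant, but composition is a poor guide here. Strain COL pauses for about one to two hours at 135–250 µM in LB and then recovers, while 250 µM hardly delays it in RPMI. This is established only for COL, so she should check her strain by giving both media 250 µM from a single preparation at OD540 0.5, then following them against buffer controls for four hours. A stall only in LB points to the medium, and none in either points to the stock.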